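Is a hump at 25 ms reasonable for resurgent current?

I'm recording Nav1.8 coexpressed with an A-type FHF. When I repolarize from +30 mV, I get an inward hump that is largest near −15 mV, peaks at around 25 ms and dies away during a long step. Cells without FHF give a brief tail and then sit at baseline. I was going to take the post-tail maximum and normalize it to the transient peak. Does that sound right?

Yes, that is the right measurement for these recordings. Nav1.8 resurgent current is slow, peaking after roughly 10–45 ms, and it is largest just where you see it.

A delayed inward current deserves suspicion when it keeps growing, persists, and also appears without FHF. Nav1.9 behaves that way, probably because channels recover and reopen where activation and availability overlap. Its true resurgent current peaks at about 2 ms, so people working on it need an early measurement window, with the late current reported separately.

Your FHF-free cells sit at baseline after the tail, so you have no such background for the maximum to land on. Your hump also needs FHF and decays, as resurgent current should. Borrowing the early Nav1.9 window would simply miss your peak.

Subtract leak, skip the period occupied by the control tail, and find the largest inward current in the remainder of the step. Divide by that cell's peak transient current, multiply by 100, and repeat at each voltage.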